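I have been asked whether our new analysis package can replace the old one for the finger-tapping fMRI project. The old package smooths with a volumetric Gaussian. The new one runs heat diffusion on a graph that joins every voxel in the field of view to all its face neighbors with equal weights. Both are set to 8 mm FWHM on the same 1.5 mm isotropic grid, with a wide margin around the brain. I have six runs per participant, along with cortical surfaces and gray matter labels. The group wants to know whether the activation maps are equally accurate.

Is equal FWHM a fair basis here? It would be unfair if the graph were cut at the cortical surfaces, or if one kernel were confined to a mask. That smoother would have fewer voxels to average, especially with voxels about as wide as cortex is thick, and it could score better just by smoothing less. I would then need a Gaussian matched on noise reduction.

But this graph keeps every connection, and the surfaces play no part in building it. Diffusion on a complete regular grid closely approximates a Gaussian when the kernel spans several voxels, as ours does. The image edges are too far away to matter. Both packages therefore average nearly the same number of voxels, and I can compare them at 8 mm as planned.

1. I will preprocess once and give both packages identical images, so that resampling cannot differ.
2. I will smooth a single bright voxel with each to confirm that the setting really produces 8 mm.
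3. I will reserve three runs per participant for the reference and test on the other three, so that shared noise cannot inflate agreement.
4. I will fit the same model and apply the same threshold to both outputs.
5. Within the same gray matter labels, I will calculate correlation, mean absolute error and Dice against the reference. Dice is twice the number of shared active voxels divided by the sum of the two maps' active counts.
6. I will assess between-run reliability separately, since repeatable maps can still be inaccurate.
7. I will report paired differences across participants with confidence intervals, against a tolerance agreed beforehand.

I expect very similar maps. If the intervals fall within our tolerance, we can switch. A large gap would send me looking for a configuration error or a bug.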